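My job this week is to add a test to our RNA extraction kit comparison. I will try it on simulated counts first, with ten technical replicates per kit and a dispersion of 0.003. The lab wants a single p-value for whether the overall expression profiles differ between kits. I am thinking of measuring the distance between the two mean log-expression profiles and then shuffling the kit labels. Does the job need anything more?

Label shuffling at this dispersion gives me a moment's pause. In simulations at 0.01 or less, sample-permuting gene set enrichment analysis picks out many sets that hold only an ordinary share of changed genes. But I am not calling any set enriched. I am asking whether the kits differ at all, and if they don't, the labels are interchangeable, exactly as the shuffle assumes. I'll shuffle 9,999 times, count the b distances at least as large as the observed one, and report (b + 1)/10,000.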